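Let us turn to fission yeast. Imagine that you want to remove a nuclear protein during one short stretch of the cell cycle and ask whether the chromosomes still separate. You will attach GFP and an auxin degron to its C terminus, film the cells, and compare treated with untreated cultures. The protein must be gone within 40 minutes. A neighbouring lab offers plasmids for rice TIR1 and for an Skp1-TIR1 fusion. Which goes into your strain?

Many of you will choose the fusion, since it was designed to improve degradation. Yet with C-terminally tagged GFP in budding yeast, it is the slower receptor. Nuclear signal takes about two hours to clear, against about 20 minutes with plain TIR1. What the fusion buys is a preserved baseline, for plain TIR1 removes about 30% of that reporter without auxin.

That ranking may not carry over to another species or a native protein, so you must measure it. Put your tagged protein into cells with no receptor, with plain TIR1 and with the fusion, and keep untagged cells too.

Before treatment, compare chromosome separation and protein abundance, using an antibody that also sees the untagged protein. Untagged against receptor-free tells you what the tag does. If it does harm, change the tag or terminus. Any further loss with a receptor is leak. Then give auxin to all four and sample closely through your 40 minutes.

Take plain TIR1 if it meets the deadline with tolerable leak. If it leaks too much, take the fusion only if it preserves the protein and meets that deadline too.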